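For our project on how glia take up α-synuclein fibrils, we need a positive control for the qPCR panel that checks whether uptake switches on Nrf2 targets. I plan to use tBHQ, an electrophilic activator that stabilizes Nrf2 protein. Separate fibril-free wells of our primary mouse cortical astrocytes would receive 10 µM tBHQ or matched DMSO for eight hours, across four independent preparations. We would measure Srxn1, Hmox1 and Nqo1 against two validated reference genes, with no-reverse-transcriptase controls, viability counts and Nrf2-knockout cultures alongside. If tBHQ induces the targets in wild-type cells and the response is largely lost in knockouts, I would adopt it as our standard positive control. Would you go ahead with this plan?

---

The number you will record is a fold change in each transcript relative to the reference genes and DMSO. To produce it, tBHQ must modify Keap1, Nrf2 must accumulate and drive transcription, and the resulting RNA must be extracted and amplified faithfully. The question is whether that number could rise without Nrf2, or stay flat despite it.

A rise without Nrf2 is most plausible for Hmox1, which is known to respond to several stress pathways. However, you also measure Srxn1 and Nqo1, and you require the response to be largely lost in knockouts, so a general stress response would not pass. Knockout cells could be more vulnerable to tBHQ and fail to respond because they are dying, but your viability counts would reveal that. Shifting normalization and genomic DNA are covered by the two validated references and the no-reverse-transcriptase controls.

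A flat result could come from too little compound or poor timing. From general knowledge of this pathway, astrocytes respond well to electrophiles, and 10 µM is a reasonable, usually tolerated dose. Hmox1 tends to rise early and Nqo1 more slowly, so eight hours may miss their individual peaks, but it should catch both. Because adoption depends on seeing induction, with four independent preparations to show its consistency, a weak response would not mislead you.

That leaves whether the control suits the fibril experiment. Fibrils might activate Nrf2 more slowly or by another route, but this control only has to show that your cells and panel can report Nrf2 activation. It does not need to imitate uptake. Any direct effect of tBHQ on α-synuclein aggregation is irrelevant because the wells are separate and contain no fibrils.

None of these objections survives your design. I am fairly confident that you will see clear induction in wild-type cells and much less in knockouts. Yes, go ahead as written, and adopt tBHQ if it meets your criterion.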